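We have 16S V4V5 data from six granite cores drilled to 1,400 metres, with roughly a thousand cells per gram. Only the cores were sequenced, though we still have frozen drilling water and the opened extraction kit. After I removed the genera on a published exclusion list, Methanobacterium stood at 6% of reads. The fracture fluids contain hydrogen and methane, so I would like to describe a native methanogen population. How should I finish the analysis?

Hold that claim until you have controls. Methanogens can appear in extraction blanks, and lists built mainly from bacterial surveys let them through, however fitting your fluids are.

Sequence the drilling water, blanks made with that kit, and no-template reactions using your V4V5 primers, even without visible product. Compare single-nucleotide variants before filtering. Call those recurring in cores but absent from controls probable residents. Call those similarly represented in controls possible contaminants, after checking for leakage from samples.

Blanks made afterwards are only a partial remedy. Meanwhile, report the 6% with its origin unresolved.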